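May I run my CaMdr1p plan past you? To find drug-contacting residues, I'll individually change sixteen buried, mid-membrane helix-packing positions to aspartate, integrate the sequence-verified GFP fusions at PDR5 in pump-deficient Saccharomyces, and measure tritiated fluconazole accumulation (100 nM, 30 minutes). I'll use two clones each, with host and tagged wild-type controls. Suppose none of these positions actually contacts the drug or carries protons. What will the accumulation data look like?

Aspartate is costly to bury in a membrane, and at a packing position it also disrupts the fit between helices. Many of these proteins will probably misfold and be degraded or retained in the ER, while others may reach the surface unable to cycle. Sequence verification and duplicate clones won't distinguish that from losing a drug contact. I'd check GFP localisation and plasma membrane protein levels, and try gentler substitutions such as alanine.

So even with no contact residues among them, expect many, probably most, of the sixteen to accumulate fluconazole at or near the high host level, with only a few tolerant positions staying low like wild type.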